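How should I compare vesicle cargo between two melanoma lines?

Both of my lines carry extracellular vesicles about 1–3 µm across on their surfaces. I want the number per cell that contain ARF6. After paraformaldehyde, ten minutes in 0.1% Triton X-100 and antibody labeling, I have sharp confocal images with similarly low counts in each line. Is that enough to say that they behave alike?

Not yet, because your detergent may have erased a difference. On fixed macrophages, such vesicles can come off in just 0.004% Triton with 0.01% SDS. Try 0.0006% Triton X-100 and 0.0015% SDS in PBS for 8 minutes at room temperature, rinse once very gently, and use no detergent afterward. Report the counts as minimums, since around half may disappear anyway. This recipe comes from one macrophage line and one marker, so confirm internal staining and measure retention in each melanoma line. To do that, divide transmitted-light counts per cell after staining by those just after fixation.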